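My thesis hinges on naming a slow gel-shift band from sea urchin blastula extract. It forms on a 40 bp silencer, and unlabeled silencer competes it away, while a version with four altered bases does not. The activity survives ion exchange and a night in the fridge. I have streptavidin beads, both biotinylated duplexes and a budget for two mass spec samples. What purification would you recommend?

Your activity looks stable enough for two successive incubations, so make your samples this way from equal halves of the ion-exchange pool.

For sample A, expose the pool to mutant beads, collect the unbound liquid, and bind that to fresh wild-type beads. For sample B, start with wild-type beads and transfer the unbound liquid to fresh mutant beads.

Simply comparing one pull-down on each duplex risks a crowd of general DNA binders in both samples, with your protein leaking into the control. Swapping the supernatants thins that crowd and leaves little factor to contaminate B.

Use matched DNA loads, gel-shift salt and titrated poly(dI-dC), with an hour in the cold per binding. The method has not been widely tested, so follow the band throughout. If wild-type beads leave much activity behind, repeat round one in both halves. If mutant beads remove much of it, this design is unsuitable.

Wash the second beads equally and elute with rising salt. Only A should shift the probe. Submit its peak fraction and B's equivalent, and rank by spectra and distinct peptides. Test top candidates in mixtures too, since individual subunits may not bind.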